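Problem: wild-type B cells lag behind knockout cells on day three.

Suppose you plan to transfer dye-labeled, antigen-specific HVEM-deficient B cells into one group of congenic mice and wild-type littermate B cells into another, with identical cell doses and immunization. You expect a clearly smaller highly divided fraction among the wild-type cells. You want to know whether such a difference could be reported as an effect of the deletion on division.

The first thing most people would try is a direct comparison of the two group means, and here that is correct.

A wild-type baseline can mislead when it shares an animal with a stronger mutant. Wild-type mouse B cells competing with HVEM-deficient ones can divide less, enough to account for most of the gap, and in mixed chimeras can carry an affinity-improving mutation more often. Those designs call for parallel wild-type:wild-type mixes, with each population compared against its counterpart.

In this design, each genotype has its own recipients. The wild-type cells have no knockout neighbors to shift their response, so control mixes are unnecessary.

1. Assign recipients randomly and about equally to the two donor genotypes. Include both in every experiment so that genotype is not confused with the day of the work.

2. Label, transfer, immunize and harvest both groups in the same way. Use an undivided, labeled sample to locate the starting dye peak.

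3. Gate on live donor B cells and apply one threshold for highly divided cells throughout. Record a single fraction for each mouse.

4. Plot those fractions by genotype, marking which experiment each came from.

5. Subtract the wild-type mean from the knockout mean. Calculate a confidence interval, treating recipients as replicates and experiments as blocks.

The estimate describes how the two genotypes respond in separate hosts. Go ahead with the two groups as planned, and report the difference and its interval as the effect of HVEM deletion on donor B cell division under those conditions.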